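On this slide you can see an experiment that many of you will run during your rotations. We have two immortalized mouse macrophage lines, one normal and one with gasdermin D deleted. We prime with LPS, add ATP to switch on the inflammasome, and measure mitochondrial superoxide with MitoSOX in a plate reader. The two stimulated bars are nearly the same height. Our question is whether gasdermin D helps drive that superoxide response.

Bars like these arise from two quantities multiplied together: how many cells remain, and how brightly each glows. Gasdermin D opens pores, and the normal cells go on to burst. Lose half of them, double the brightness of the rest, and you get the same bar as the knockout.

So you want to keep the pores and stop the bursting. That is exactly what glycine does.

Set up eight conditions: two lines, with and without ATP, with and without five millimolar glycine. Put the glycine in an hour ahead of ATP, and keep it in the dye, the washes and the final buffer.

Next comes the check on which everything rests. Before you stain, collect supernatant and measure lactate dehydrogenase, or LDH. Take sample minus unstimulated, divide by fully lysed minus unstimulated, and multiply by a hundred. With glycine, your normal line should fall to roughly the knockout level. Six hours is a starting endpoint, but shorten it or use less ATP if the gap persists. Could you use SYTOX instead? No, because it slips through the pores you deliberately left open.

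Now load two micromolar MitoSOX for thirty minutes at thirty-seven degrees, rinse gently, and read in imaging buffer, exciting at 510 nanometers and collecting at 580. Subtract blanks and divide by the unstimulated value for that line and glycine condition. With independent repeats, the interaction in a two-way ANOVA tells you whether glycine changed the gap between lines.

If the normal line now comes out higher, you have support for a contribution that lysis concealed. If the bars stay level with LDH matched, a large contribution at that time is less likely.

Finally, compare cell counts, check that glycine leaves the baseline alone, and look for misleading nuclear fluorescence. Twenty micromolar MitoTEMPO, an hour before ATP, should blunt the signal. The supporting evidence is slim, so verify protection with your own trigger. Glycine won't rescue detached or apoptotic cells, or tell you whether the mitochondria were damaged directly.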